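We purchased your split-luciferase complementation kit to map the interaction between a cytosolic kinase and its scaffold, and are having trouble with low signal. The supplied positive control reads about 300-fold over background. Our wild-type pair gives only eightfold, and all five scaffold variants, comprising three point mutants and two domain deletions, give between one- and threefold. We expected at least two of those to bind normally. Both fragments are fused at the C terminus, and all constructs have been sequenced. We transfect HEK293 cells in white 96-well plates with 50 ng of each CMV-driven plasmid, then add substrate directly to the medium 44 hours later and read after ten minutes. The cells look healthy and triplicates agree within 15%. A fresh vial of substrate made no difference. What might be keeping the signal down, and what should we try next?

The likeliest problem is tag geometry, since the strong positive control clears the substrate and reader. With wild type at only eightfold, modest expression losses could push binding-competent variants toward background.

1. Blot all the fusions first. If variants are low, adjust their DNA to match wild type before calling them nonbinders.
2. Test the wild-type pair in all eight combinations of fragment and terminus, then rebuild the variants in the best one. If all are weak, try 15 to 20 residue flexible linkers or the isolated binding domain.
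3. Titrate each plasmid at 5, 15 and 50 ng against a noninteracting partner, since overexpression raises background. Read at 24 hours in phenol red-free, low-serum medium.

If signal stays low, check by co-immunoprecipitation whether binding needs pathway stimulation.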